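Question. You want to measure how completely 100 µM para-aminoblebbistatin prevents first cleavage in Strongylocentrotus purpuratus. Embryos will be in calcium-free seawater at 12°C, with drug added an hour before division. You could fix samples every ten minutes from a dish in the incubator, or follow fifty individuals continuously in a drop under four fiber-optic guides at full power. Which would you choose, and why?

Model answer. The methods differ in how much energy the observer puts into the specimen while the treatment is supposed to be acting. A state that depends on an active compound can end if illumination damages that compound, so watching may change the outcome being counted.

Here the state is myosin II inhibition, and the continuously watched embryos receive intense light throughout. Any that recover will be scored as never having been blocked, and the drug's effectiveness will be underestimated.

Although para-aminoblebbistatin is described as photostable, 5–7 minutes of such lighting can release this arrest without washout. Furrows form promptly and can complete division. The drug is apparently inactivated, though heating may contribute.

I would therefore fix samples. I would keep the dish under foil, time cleavage from solvent-treated siblings in a separate dish, and withdraw and fix each sample in dim light. Slight constriction is expected even during arrest, so I would score furrowing and completed division separately, using only embryos that had never been brightly lit while alive.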